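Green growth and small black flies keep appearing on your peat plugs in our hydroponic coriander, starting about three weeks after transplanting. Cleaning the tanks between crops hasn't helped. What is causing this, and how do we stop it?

The likeliest cause is that the plugs are staying too wet. Algae grow on damp, lit, nutrient-rich peat, and shore flies or fungus gnats breed there. Tank cleaning misses both because the plug is their habitat.

Once roots reach the solution, lower the level to leave 2 to 3 cm of air below the plugs, so they can drain. In channels, raise the plugs clear of the flow, and with flood or drip systems, water less often. Cover each plug with an opaque collar, loose around the stems, and cap unused holes. The tops should dry within a week. If some stay wet, roots clinging together may be wicking solution across the gap. This is less likely with tap-rooted coriander, but try parting them or widening the gap.

Yellow sticky cards at plug height will show which fly you have. Shore flies are stout, with short antennae and pale wing spots, and mainly leave specks on leaves. Fungus gnats are slender, with long legs and antennae, and their larvae damage roots. A potato slice left on a plug for two days draws out their black-headed larvae.

If gnats persist, drench the plugs weekly for three weeks with Steinernema feltiae nematodes. For shore flies, Steinernema carpocapsae is better, although removing algae matters most.

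Before the next crop, discard old plugs and scrub wet benches, floors and drains. Check the propagation area too, since seedlings often carry eggs in with them.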